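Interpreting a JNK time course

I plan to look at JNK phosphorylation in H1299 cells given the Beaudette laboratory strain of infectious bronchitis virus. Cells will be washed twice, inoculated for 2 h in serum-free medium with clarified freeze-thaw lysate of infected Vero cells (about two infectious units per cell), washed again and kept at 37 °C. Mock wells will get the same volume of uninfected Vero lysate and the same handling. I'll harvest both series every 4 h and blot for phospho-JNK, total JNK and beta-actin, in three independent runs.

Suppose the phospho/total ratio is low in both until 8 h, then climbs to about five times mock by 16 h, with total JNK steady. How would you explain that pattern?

Let's put the dose and the clocks side by side. At two infectious units per cell, Poisson statistics give us roughly 86% of cells infected, provided the titre carries over to H1299, which Beaudette infects well. Entry occupies the first hour or two, while viral RNA and protein build up over a cycle of roughly 8 to 16 h. JNK responds to an acute stimulus within tens of minutes, so a rise after 8 h points to a stimulus that is itself accumulating.

Could the inoculum be responsible? Infected Vero lysate may contain stress signals that uninfected lysate lacks. But those should act early, and washing probably removes well over 90% of the soluble material. We would need that small remainder to do nothing for hours and then produce a fivefold rise, which is unlikely.

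Could the cells be running short of serum factors or nutrients? Mock cells share the same medium and handling, and ordinary culture volumes hold enough nutrients for a couple of days. Sixteen hours is unlikely to exhaust them, even with infection raising demand. Steady total JNK also tells us that the ratio isn't climbing because its denominator is disappearing.

So we read this as infection activating the existing JNK pool by phosphorylation, with timing that fits the main phase of viral replication. Accumulating viral products and the associated cell stress, probably acting through MKK7 or MKK4, are the likely drivers. A UV-inactivated inoculum would directly test the requirement for replication, and we would expect it to stay near mock.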